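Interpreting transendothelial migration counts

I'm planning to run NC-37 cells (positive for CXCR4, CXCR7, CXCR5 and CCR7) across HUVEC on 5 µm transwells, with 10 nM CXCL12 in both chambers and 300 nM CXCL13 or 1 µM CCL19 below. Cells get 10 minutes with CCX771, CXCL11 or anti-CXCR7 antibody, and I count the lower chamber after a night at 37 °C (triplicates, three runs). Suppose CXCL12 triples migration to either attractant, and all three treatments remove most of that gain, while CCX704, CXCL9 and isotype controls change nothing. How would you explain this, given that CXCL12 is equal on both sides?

My count responds to how many cells cross the endothelium, detach and survive until morning. A chemokine can raise that number without supplying direction, by increasing adhesion, motility or responsiveness to another cue. CXCL13 or CCL19 already provides the gradient, so equal CXCL12 is no paradox.

Could the treatments simply be hitting CXCR5, CCR7 or their ligands? A small molecule, a chemokine and an antibody would all need to interfere with two separate attractant systems, while their matched controls did nothing. That is very unlikely when CXCR7 is their shared target. I would also expect such interference to reduce migration without CXCL12, which attractant-only wells with each treatment would reveal.

Could CXCL12 just increase cell numbers? Tripling them in one night is implausible for a line that doubles roughly daily, so growth or survival should contribute little. If CXCR7 played no part, I would expect the gain to survive at least the antibody and CCX771, and it doesn't.

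I am less sure where the receptor acts. HUVEC can express CXCR7, and unwashed reagents would reach them overnight. CXCR7 also scavenges CXCL12, so local concentrations needn't stay exactly equal, and CCX771 and CXCL11 engage and internalise it rather than merely silencing it. These points affect the detailed mechanism, but leave its involvement intact.

I would therefore explain the result as CXCR7-dependent potentiation: CXCL12 makes transendothelial migration more efficient, while CXCL13 or CCL19 steers the cells. The likeliest site is the NC-37 cells, with CXCR7 perhaps modulating CXCR4 signalling. I would use CXCR7 knockdown in each cell type, and AMD3100 for CXCR4, only if I wanted to establish those further details.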